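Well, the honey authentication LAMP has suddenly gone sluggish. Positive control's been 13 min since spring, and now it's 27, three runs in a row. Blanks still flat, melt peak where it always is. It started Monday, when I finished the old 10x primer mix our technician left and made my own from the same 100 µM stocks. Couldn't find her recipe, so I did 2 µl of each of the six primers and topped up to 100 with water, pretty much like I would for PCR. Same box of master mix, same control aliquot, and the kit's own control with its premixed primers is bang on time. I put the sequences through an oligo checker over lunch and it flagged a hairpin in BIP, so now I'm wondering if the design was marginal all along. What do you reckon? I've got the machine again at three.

Your primer mix is almost certainly the cause. LAMP needs a large excess of inner primers, and yours gives 0.2 µM of everything, leaving FIP and BIP eightfold below the usual 1.6 µM.

For 100 µl of 10x, use 16 µl each of FIP and BIP, 2 µl each of F3 and B3, 4 µl of each loop primer and 56 µl water. Thaw and vortex the stocks first.

At three, run both mixes side by side with duplicate positives and blanks. I'd expect about 13 minutes again. If you're still slightly slow, try 8 µl of each loop primer, as she may have used more.

Ignore the hairpin. They're common in primers that long, and this one was there all spring.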